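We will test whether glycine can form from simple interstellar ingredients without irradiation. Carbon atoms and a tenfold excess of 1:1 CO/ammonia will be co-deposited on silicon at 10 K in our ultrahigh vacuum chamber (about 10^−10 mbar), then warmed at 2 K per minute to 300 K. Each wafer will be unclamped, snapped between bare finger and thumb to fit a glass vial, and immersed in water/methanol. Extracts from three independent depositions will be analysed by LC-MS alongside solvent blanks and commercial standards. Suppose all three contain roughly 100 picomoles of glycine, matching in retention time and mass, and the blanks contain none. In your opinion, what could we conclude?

The step that worries me is snapping the wafer between bare finger and thumb. LC-MS responds to glycine whatever its origin, and glycine is among the most abundant free amino acids in sweat. Your 100 picomoles is only 7.5 nanograms, while a fingerprint can carry roughly hundreds of picomoles to several nanomoles. The touched surfaces then go straight into a solvent that dissolves it well, so handling could supply the entire signal.

Consider what you would see if the ice made no glycine at all. All three wafers would be touched, so all three extracts would contain glycine, plausibly in similar amounts. It would match the standard because it really is glycine, and the solvent blanks would be clean because they never met a touched wafer. That is exactly the result you describe. Residue from earlier chamber runs would also escape those blanks, although it is probably a much smaller source than direct skin contact.

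You could therefore conclude that the extracts contain glycine, but not that it formed from carbon, CO and ammonia. Synthesis remains possible, but fingerprints are a sufficient explanation. Check your existing data for serine, alanine, ornithine and urocanic acid, which would point to skin. Then repeat with precut, cleaned wafers and baked forceps, including wafers taken through the whole procedure with the carbon source off. The decisive test is to deposit ¹³CO and ¹⁵N-ammonia and look for glycine carrying both labels, about two mass units heavier. That would demonstrate formation from your ingredients without irradiation, though it could have occurred during warming or extraction as well as at 10 K.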